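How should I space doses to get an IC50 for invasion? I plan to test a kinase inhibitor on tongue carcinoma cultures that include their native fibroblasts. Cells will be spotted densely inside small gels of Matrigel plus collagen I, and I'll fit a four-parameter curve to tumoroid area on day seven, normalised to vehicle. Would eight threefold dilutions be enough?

**Best answer:** Eight is a reasonable start, but change the culture first. With collagen added, these gels contract and fall apart around day five. Your curve would confuse gel shrinkage with inhibition, and the vehicle reference would be compromised too.

Spot onto pure 4 mg/mL Matrigel instead. Drive invasion with a 1:1 mix of complete Endothelial Cell Growth Medium 2 and DMEM/F12 (10% serum) conditioned by cancer-associated fibroblasts. That keeps surface cultures invasive and gels whole for seven days. Make your dilutions in this mix, then fit the areas.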